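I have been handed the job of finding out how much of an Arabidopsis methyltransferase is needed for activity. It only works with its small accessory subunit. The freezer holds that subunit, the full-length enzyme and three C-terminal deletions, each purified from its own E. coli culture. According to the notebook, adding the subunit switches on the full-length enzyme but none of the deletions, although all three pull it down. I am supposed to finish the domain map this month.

Can I call the C terminus essential? These deletions were all made without their subunit. If it covers a sticky surface, they may have aggregated before meeting it, and they could still bind afterward. The full-length control doesn't reassure me, because its tail may be what recruits the subunit and allows recovery.

So the deletions themselves have to be co-expressed with the subunit. I'll put each, plus full length, in a dual-expression vector with an N-terminal tag on the enzyme. I'll capture through that tag, remove aggregates by gel filtration and quantify both proteins on a calibrated gel. Then I'll assay at equal enzyme concentration, adding subunit until the rate levels off. Subunit alone and a co-expressed dead mutant will expose contaminating activity.

I'll repeat the mixing alongside and divide each rate by that of full length made the same way. If a deletion works only when co-expressed, the missing stretch isn't needed for catalysis. I'll propose a requirement only where both routes fail despite a soluble, unaggregated complex.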